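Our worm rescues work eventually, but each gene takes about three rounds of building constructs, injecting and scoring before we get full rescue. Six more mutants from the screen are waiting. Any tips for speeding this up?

The biggest saving is to start with the whole genomic locus and test your options in parallel. Repeated rounds usually come from missing regulatory sequence or the wrong dose, and you can cover both in the first session.

- Narrow the candidates first. If you haven't already, sequence all six mutants, ideally from pooled recombinants to get mapping data too. Complementation tests between similar recessive mutants, and against available CGC alleles, may spare you some rescues entirely.

- Skip the cloning. Order fosmids for all candidates at once, choosing clones with the gene near the middle. For compact genes, inject a long, high-fidelity PCR product with 3 to 5 kb upstream, all introns and about 1 kb downstream. For a gene in an operon, include the operon's promoter.

- Occasionally one fosmid is too short, probably because regulatory elements lie far away. If a mutation maps outside its gene, or a construct rescues only some phenotypes, co-inject overlapping fosmids (about 10 ng/µl each), testing each alone in parallel. As a rough guess, cover 25 to 40 kb on each side. If only the combination rescues, trim it, and disrupt your gene in it to exclude the neighbours.

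- Inject two doses on the same day, such as 2 and 20 ng/µl, with a fluorescent marker and carrier to 100 ng/µl. About 15 to 20 worms per mix usually gives several lines. If the mutant is sickly, inject heterozygotes or wild type and cross the array in.

- Spot germline genes beforehand. Sterility, maternal effects or germline-enriched expression suggest that ordinary arrays will be silenced, so go straight to single-copy insertion or CRISPR.

- Settle the assay in advance, and score three independent lines against their nontransgenic siblings. Arrays are mosaic, so clear partial rescue in several lines is normally enough to identify the gene. Chasing full rescue may be costing you rounds you don't need.

Where sequencing leaves one convincing point mutation, I would instead correct it with Cas9 protein and an oligo donor, or recreate it in wild type. That takes about two to three weeks and avoids both dosage and silencing problems. Fosmids remain better when an interval holds several candidates.

Before ordering, look back at what finally fixed each earlier rescue. If it was usually the same change, make that your default for these six.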